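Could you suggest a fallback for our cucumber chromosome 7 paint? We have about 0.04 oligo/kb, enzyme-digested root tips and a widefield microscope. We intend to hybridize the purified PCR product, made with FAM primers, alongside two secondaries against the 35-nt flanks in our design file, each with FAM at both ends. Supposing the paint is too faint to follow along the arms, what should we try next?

Start with the difference between your file and your tube: the file lists one strand, while the tube holds two. Complementary strands present different handles, so detectors drawn up for one will pass over the other even when both have found their target.

In your mix, the opposite strand will sit on chromosome 7 with its primer dye and two bare flanks. You would be giving up a theoretical 40% of the signal, and might blame the library or spend time on exonuclease treatment.

Add the reverse complements of your present secondaries, so that you have four. It sounds self-defeating, since they can anneal to each other, yet the paint comes out brighter, particularly where oligos are scarce. Single-stranded probes covering both strands offer no clear improvement on it.

Each secondary should be a 33-mer, lacking the 2 nt next to the genomic segment, with FAM at both ends. Premix them at 10 µM and use about 1 µL with 1 µL of probe in 18–20 µL total. Denature everything together and hybridize once, overnight at 37°C.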